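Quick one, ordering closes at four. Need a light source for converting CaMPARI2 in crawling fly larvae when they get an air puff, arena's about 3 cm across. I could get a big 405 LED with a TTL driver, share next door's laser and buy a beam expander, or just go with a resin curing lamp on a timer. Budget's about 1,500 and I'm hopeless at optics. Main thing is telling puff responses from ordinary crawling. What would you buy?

Buy the 405 nm LED with the TTL driver. It lets you confine the light to a chosen window after each puff, which is what separates the response from ordinary crawling, and it needs almost no alignment.

Choose about 1.5 to 2 W of optical output (check that the figure isn't electrical power). Over your 7 cm² arena, that gives roughly 100 to 200 mW/cm² after losses. Order the matching driver, power supply, heatsink, adjustable collimator, mount and 405-blocking goggles, plus an Arduino to trigger both valve and light. That should fit your budget if you borrow a power meter.

Start with one second of light from puff onset, every 30 seconds, and compare 20, 40 and 60 puffs. If conversion is weak, confine the larvae and beam to 1.5 cm for up to four times the intensity. Larvae react to violet light themselves, so include a light-only group and one with the same flashes delivered midway between puffs. If contrast is poor, try starting the light 500 to 750 ms after the puff, since convertibility can lag brief activity. That may not hold in flies, so check it against your original timing.

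The laser is only better for a small spot on a restrained larva, since most are too weak once spread over 3 cm. A curing lamp suits stimuli lasting minutes, but on a timer it would mostly label crawling.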